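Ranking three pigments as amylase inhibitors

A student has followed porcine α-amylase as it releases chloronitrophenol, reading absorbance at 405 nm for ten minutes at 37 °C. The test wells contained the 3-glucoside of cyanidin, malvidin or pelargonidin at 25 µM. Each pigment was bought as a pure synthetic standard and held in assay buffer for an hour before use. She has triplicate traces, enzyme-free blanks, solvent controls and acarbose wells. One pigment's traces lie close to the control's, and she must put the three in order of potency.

A hasty ranking from the final absorbances would count each pigment's own color as product and understate its inhibition. Blank-corrected initial rates avoid that error, and they are all this experiment needs.

More work is required with black carrot extracts and their HPLC isolates. These can inflate apparent product release enough to conceal inhibition, possibly because co-purified compounds strengthen the product's absorbance. A blank containing no product would miss this, so a null result from such material needs a non-optical check, such as calorimetry. The student's pigments, however, are synthetic monoglucosides with nothing carried over from a plant. They are also below the limit of about 50 µM, beyond which anthocyanin absorbance overwhelms the signal. She can proceed in the ordinary way.

1. Fit a straight line to the early, linear part of each trace, using the same time window throughout.
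2. Subtract the slope of the matching enzyme-free blank from each reaction slope.
3. Confirm that acarbose slowed the reaction, which shows that the assay responds to an inhibitor.
4. Calculate percent inhibition as 100 × (1 − corrected sample slope/corrected control slope).
5. Average the replicates, estimate their uncertainty, and order the pigments. Report a tie wherever the difference is too small to resolve.

A cyanidin glycoside at this concentration should lower the rate by roughly 10–25%, so careful pipetting matters. If the pigment nearest the control cannot be distinguished from it, she should report no detectable inhibition at 25 µM. A single concentration supports a ranking, but gives neither an inhibition constant nor a mechanism.

Results with anthocyanins are mixed across laboratories, and her order may not hold under other conditions. She should check it on a second plate with fresh solutions, keeping the enzyme, substrate and pH unchanged.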